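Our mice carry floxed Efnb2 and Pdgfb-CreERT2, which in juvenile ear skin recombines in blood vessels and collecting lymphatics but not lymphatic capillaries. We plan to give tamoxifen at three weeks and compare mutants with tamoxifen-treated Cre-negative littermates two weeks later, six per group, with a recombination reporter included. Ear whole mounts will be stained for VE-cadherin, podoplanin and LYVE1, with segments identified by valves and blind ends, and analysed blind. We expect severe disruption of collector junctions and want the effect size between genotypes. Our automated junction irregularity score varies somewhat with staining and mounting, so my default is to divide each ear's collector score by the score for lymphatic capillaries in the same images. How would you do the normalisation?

Dividing by the capillary score works if capillaries share the collectors' technical variation and are themselves unaffected by genotype. Being in the same images supports the first, although button junctions and continuous collector junctions may respond differently to weak staining. Valves and blind ends protect segment identification even if LYVE1 changes, and the reporter will check where Cre acted.

That leaves independence from genotype. I know the capillaries don't recombine, but that only means they keep Efnb2. They drain into the very collectors I expect to be severely disrupted. Leaky collectors or failing valves could alter capillary pressure and flow, and deletion in blood vessels could change the fluid load. Capillary junctions remodel with their surroundings, and two weeks in a growing ear is ample time. A secondary change is therefore a real risk, and the reporter wouldn't reveal it.

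Would it matter for the effect size? If collector irregularity doubled and capillary irregularity rose by half, the ratio would show only a 1.33-fold effect. If buttons became more continuous and scored lower, it would exaggerate the effect. Checking for a nonsignificant capillary difference first wouldn't protect me, because six mice per group could easily hide a meaningful shift.

I can handle staining variation without that denominator by processing mutants and littermates together. Residual mounting variation should then mostly add noise, which averaging across fields and ears reduces.

I won't divide by capillaries. I'll stain, mount and image in genotype-balanced batches with fixed settings, average the collector scores to one value per mouse, and estimate the mutant-minus-control difference and its confidence interval with batch as a blocking factor, keeping littermates in the same batch. The capillary scores will be reported as a separate outcome.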